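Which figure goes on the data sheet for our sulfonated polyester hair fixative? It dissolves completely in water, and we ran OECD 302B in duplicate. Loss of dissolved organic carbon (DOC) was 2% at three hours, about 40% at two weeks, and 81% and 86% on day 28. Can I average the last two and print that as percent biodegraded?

Those percentages are produced by everything that takes carbon out of the water, including sorption. A fully soluble polyester can pass the three-hour check and still release fragments that sludge later captures. Label your average "DOC removal", and say that it doesn't separate sorption from biodegradation, which may be substantially lower.

For a biodegradation figure, repeat the 28 days in sealed manometric bottles, reading both oxygen and DOC from them. Load 100–500 mg/L washed sludge solids at 2.5–4 mg per mg polymer carbon. Fit sodium hydroxide traps, allow headspace oxygen for polymer and sludge, and include replicates, blanks, reference and toxicity controls.

Oxygen used, in grams, is 32ΔPV/(8.314T), with pressure drop in pascals, headspace in cubic metres and temperature in kelvin. Take off the blank and report the remainder as a percentage of theoretical oxygen demand. If that is under 60% and well below DOC removal, drop the claim and test the sulfonated monomer alone.

Support for this concern rests on little data, and the modified test isn't ring-tested. Even a pass won't show that every component degrades.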